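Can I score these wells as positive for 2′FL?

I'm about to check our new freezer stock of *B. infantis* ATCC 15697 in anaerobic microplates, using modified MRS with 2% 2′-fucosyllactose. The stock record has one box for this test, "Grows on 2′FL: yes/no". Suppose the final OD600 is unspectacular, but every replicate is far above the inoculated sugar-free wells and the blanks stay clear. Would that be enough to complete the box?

Yes, that would be a positive, and 2% is fine for obtaining it.

The concentration becomes a problem when people use the height of the reading to label a strain a weak or moderate grower. In this type of culture, ATCC 15697 reaches nearly twice the OD at 0.4–0.8% 2′FL that it does at 2%, so a grade like that calls for a concentration series first. Your record asks only whether it grows. Finding a higher OD at another concentration would leave the answer exactly as it was.

Just do the ordinary test:

1. Revive the stock and confirm its purity as you normally would, so that any growth can be credited to the right organism.
2. Wash the preculture in reduced medium without sugar. This keeps leftover glucose or lactose from feeding the test wells.
3. Inoculate replicate wells with and without 2% 2′FL, using the same starting density and the same strength of base medium. The sugar-free wells show how much growth the other ingredients support.
4. Include uninoculated wells of both media, to give you background readings and reveal contamination.
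5. Incubate anaerobically at 37 °C for 72 hours, with the plate protected against evaporation.
6. Mix the settled cells back into suspension, read OD600, and subtract the matching blanks.
7. Compare the sugar wells with the sugar-free wells, using your lab's usual threshold for a positive. Put the readings in your notebook along with the sugar concentration.

With every replicate far above its control and the blanks clear, you have no need for more plates. Tick "yes" and file the record.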